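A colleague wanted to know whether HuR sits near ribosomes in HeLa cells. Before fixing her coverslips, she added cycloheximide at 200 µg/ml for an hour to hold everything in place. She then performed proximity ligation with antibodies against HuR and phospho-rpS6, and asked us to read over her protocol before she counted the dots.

The hour at 200 µg/ml stands out. That exposure can induce eIF2α phosphorylation, a marker of initiation arrest, and regulators may depart even though ribosomes stay on mRNA. Sparse dots would therefore be ambiguous. She should repeat with 100 µg/ml for 15 minutes at 37 °C beside a vehicle control, fixing promptly. She can keep that treatment if background-corrected counts match vehicle and blots show baseline eIF2α phosphorylation. Otherwise, she should reduce or drop it. Evidence for this comes from a single protein, so HuR needs its own check.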